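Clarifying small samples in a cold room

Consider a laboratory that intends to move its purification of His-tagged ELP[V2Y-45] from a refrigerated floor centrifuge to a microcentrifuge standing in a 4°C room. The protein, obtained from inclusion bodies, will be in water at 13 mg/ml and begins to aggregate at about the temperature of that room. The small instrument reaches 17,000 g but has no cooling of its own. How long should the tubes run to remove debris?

Begin with 2 minutes at 17,000 g, with the rotor already at 4°C. Since the transition is spread over a temperature range, most of this protein can remain in the supernatant, but longer runs lose more. The customary half hour can remove roughly a third, although that figure may not transfer between instruments. Sample warming may be largely responsible for the increase, and an uncooled rotor can heat up even in a cold room. Check the sample temperature afterward, retain the pellet for a gel, and extend the run only if purity demands it.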